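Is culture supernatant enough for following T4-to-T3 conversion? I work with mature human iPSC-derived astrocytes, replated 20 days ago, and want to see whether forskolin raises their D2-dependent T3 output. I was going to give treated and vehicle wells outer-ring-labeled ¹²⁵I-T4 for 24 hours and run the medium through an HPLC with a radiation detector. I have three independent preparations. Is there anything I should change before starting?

Yes, supernatant is enough, and you can keep your design. Sampling medium becomes misleading when newly formed T3 fails to survive or get out of the cells. That is a concern in young cerebral organoids composed mostly of neural precursors, where D2 can be active with no T3 detectable outside, possibly because the cells retain it. Those call for a sonicate assay. Your cells are mature astrocytes, which export the T3 they produce, and the 20 days since replating do not change that.

Purify the tracer on the day you use it, and give every well the same T4 concentration and medium composition. Include cell-free wells to account for impurities and spontaneous breakdown. Take a few earlier samples to confirm that product is still accumulating linearly at 24 hours, and shorten the incubation if T4 consumption reaches 20%.

Subtract the cell-free T3 fraction from each sample's fraction, multiply by the total pmol of T4, and double the answer to allow for label released as iodide. Divide by cell protein and time, then compare forskolin with vehicle within each preparation. Report this as net T3 release by living cells.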